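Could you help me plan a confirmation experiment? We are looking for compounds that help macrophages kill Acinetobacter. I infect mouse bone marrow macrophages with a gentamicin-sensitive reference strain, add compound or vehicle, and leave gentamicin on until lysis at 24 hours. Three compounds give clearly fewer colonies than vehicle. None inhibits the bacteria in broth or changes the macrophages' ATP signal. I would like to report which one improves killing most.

Picking the lowest count could reward a compound that makes macrophages expel live bacteria. Gentamicin would finish them off, and your plates would look just as they do after better killing. A whole-well ATP signal can stay normal while scattered cells die and discharge bacteria. Build the confirmation around catching those bacteria alive.

First, establish how long you can collect them. Incubate macrophage-free supernatant from drug-free infected wells under each treatment, and plate samples at intervals over two hours. Here "drug-free" means without gentamicin, with the test compound still present. Avoid optical density, which can stay flat while sparse bacteria divide. Use a two-hour window if counts hold steady, and shorten it if they rise. Twenty minutes can be enough to detect Acinetobacter release, but verify that in your system.

Next, infect separate wells for several harvest times. After the high-dose gentamicin step, wash, lyse and plate baseline wells to get L0. Maintain the rest in low-dose gentamicin with compound or vehicle.

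As each window opens, wash at least twice, plate the last wash to check for residual bacteria, and restore the treatment without antibiotic. As it closes, take off all the medium before rinsing anything. Plate it, concentrating if needed, for the released count per well, S. Lyse that same monolayer and plate for L. Never leave the antibiotic off overnight.

Order the treatments by retention, L/L0, and show release, S/(S+L), and total recovery, (S+L)/L0, beside it. Reduced retention with consistently low release fits improved killing. If release is high, this assay cannot support that claim, even when total recovery remains low, because bacteria expelled before the window are missing too.

Evidence on release is limited, and your compounds may not affect it. If one does, use live imaging to see whether bacteria are ejected or infected cells are detaching.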